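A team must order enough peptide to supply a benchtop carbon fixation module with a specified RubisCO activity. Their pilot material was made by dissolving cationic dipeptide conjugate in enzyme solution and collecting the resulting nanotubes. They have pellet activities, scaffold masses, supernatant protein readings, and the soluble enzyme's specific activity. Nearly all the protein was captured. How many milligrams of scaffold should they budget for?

Let scaffold mass m carry enzyme mass E, with free specific activity s. If a fraction f of that activity survives, the pellet gives A = sEf. Active loading is therefore L = A/(sm) = fE/m, and a target activity T requires scaffold mass M = T/(sL).

Protein capture establishes E but says nothing about f. Free peptide can depress f for RubisCO, whereas completed nanotubes bind it with little harm. Because M varies inversely with L, extrapolating from this pilot could inflate the order roughly tenfold. Stored powder may already contain tubes and give a higher f, making it an unreliable guide to a fresh shipment.

It follows that monomer must leave before enzyme arrives. Confirm the inhibition by comparing equal amounts of fresh peptide and isolated tubes against enzyme alone. Then briefly sonicate 10–20 mM peptide, assemble for three days at room temperature, centrifuge at 400,000 g for one hour at 4 °C, and exchange the supernatant for buffer. Incubate 0.8 mg/mL tubes with up to 1 mg/mL RubisCO for 16–20 hours at 4 °C. Repellet, measure L across independent batches, and calculate M, ordering extra peptide to cover the discarded monomer.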